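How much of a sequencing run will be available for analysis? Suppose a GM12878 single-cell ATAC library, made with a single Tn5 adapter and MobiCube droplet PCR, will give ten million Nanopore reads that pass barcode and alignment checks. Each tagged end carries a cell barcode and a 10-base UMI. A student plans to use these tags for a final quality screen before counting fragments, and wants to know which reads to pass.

Sort the reads by what their ends reveal. In this kind of library, roughly two in five show just one barcode, which would be four million reads. The remaining six million offer two UMIs to compare.

Independent labelling from about a million possible UMIs predicts only some six chance matches among them. A screen against matching UMIs would therefore seem to remove nothing but junk.

The real matching rate in these libraries is about four in five. Expect around 4.8 million matching reads and 1.2 million with different UMIs, so that the screen would shrink ten million reads to little more than five million.

Whether a read marks two Tn5 insertions depends on the DNA between its tags. An insert that aligns once has two distinct genomic ends, whatever its UMIs. An insert followed by its reverse complement presents one end twice and should be removed.

The student should pass all three groups when the insert aligns once, then merge reads sharing a cell barcode and mapping coordinates, ignoring the UMI.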